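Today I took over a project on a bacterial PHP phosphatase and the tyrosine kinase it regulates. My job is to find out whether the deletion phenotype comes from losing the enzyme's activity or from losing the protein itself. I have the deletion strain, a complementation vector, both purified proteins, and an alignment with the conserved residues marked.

Most people would mutate a metal-binding histidine, see nothing on pNPP or a phosphopeptide, and read rescue as scaffolding. But such a mutant may still dephosphorylate the kinase. Nobody knows how often, so I will check directly. I will favor the motif III catalytic arginine-to-alanine mutant and incubate it at length with phosphorylated kinase. Phosphotyrosine per total kinase must stay at the no-enzyme level while wild type lowers it. Only then will I complement. Assuming normal abundance and folding, failed rescue points to catalysis, while rescue with hyperphosphorylated kinase suggests a noncatalytic role.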